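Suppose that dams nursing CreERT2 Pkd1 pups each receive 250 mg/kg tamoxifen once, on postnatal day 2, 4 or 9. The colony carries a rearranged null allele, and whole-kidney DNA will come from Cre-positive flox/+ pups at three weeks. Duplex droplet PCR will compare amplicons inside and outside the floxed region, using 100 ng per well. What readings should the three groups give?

The rearranged allele could distort copy counts, but the sampled flox/+ pups do not carry it.

More important is that a single dose and a single assay are expected to serve across a period of rapid development. If responsiveness changes during that period, a measurement suited to the first group may be useless for the last.

For this locus, expect measured deletion near 30%, somewhat under 10%, and about 1%, respectively. Growth cannot account for so steep a fall, whose cause is unknown, and the trend is firmer than the individual values. In heterozygotes, percent deletion is 200 × (1 − R/R0), where R is the inside/outside ratio and R0 its wild-type value. The normalised ratios should therefore lie near 0.85, 0.96 and 0.995. With a standard deviation of 0.02–0.03, day 4 is marginal, and day 9 could be wrongly recorded as having no recombination.

Each injection day needs its own Pkd1 measurement across several litters, with day 9 designed around 1% or less. Set the detection limit from undeleted controls, and report ratios within that noise as upper bounds that assume no excised DNA remains. That assumption matters because excised circles still carry the inside amplicon. Confirm all three ages with a calibrated recombined-junction assay. At 1%, a well contains about 170 deleted copies, so merge wells as needed to count at least 100 positives.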